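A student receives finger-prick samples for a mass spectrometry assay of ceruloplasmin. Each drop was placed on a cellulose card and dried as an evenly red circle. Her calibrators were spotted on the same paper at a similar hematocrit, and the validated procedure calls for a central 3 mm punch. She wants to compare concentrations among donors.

1. When does a dried sample need a 5 mm band discarded?

This applies when blood separates laterally through glass fiber, because plasma adjoining the red cells can yield roughly twice the protein per area.

2. Does that describe these samples?

No. Evenly red circles on cellulose are ordinary dried blood spots, which have no separate plasma zone.

3. How should she proceed?

She should take the central 3 mm punch from samples and calibrators, process them identically, and read concentrations from the calibration curve.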